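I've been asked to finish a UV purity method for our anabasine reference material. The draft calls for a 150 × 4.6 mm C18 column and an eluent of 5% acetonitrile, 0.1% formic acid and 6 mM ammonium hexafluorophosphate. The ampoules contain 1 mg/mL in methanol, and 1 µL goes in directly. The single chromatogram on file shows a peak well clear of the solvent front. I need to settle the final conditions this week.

What holds this polar base on the column? It must be mostly the hexafluorophosphate, and there is little of it. I would normally dismiss an injection of about 0.07% of the void volume. With so little counterion, though, methanolic nicotine can give distorted, changeable peaks at that size, and anabasine is a close relative. One well-retained peak tells me nothing about repeatability.

My main change will be to use 20 mM salt. I'll also prepare working solutions in mobile phase wherever I can. If the run gets too long, I'll add acetonitrile or warm the column. Should the draft eluent and direct injection both be compulsory, my fallback is 0.5 µL.

I don't know that nicotine's limits transfer, and there is no established minimum salt level. I'll therefore overlay six injections at full strength in the final solvent and volume, looking at width, tailing and shoulders alongside area. If they differ, I'll compare diluents at equal load, then vary volume at fixed mass. Any extra peak gets a UV spectrum comparison before it counts against purity.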